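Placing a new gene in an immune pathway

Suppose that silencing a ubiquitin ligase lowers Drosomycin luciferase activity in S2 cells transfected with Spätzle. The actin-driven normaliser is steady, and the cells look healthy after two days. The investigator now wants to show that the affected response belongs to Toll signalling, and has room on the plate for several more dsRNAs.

Most people would silence Relish and expect no change. However, this response can require Relish as well as Dorsal, even though PGRP-LC, Imd, Tab2 and Kenny are dispensable. Relish therefore cannot serve as the negative control. Silence upstream components instead: a Toll response should collapse without MyD88 and persist without Imd or Kenny. Confirm that the latter dsRNAs work by showing that they suppress Attacin A induction by heat-killed E. coli. Evidence on the Relish requirement is mixed, so measure it alongside these controls in the cells at hand.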